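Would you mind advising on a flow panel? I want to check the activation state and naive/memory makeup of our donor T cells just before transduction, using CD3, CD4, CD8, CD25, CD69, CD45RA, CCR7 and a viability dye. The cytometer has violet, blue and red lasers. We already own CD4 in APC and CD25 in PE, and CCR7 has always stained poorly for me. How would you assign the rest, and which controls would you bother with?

I'd keep your two antibodies and give CCR7 the bright BV421 channel:

- On violet, use CCR7 BV421, Zombie Aqua for viability and CD45RA BV785 (or BV605 if your filters require it).
- On blue, use CD3 FITC, CD25 PE, CD69 PE-Cy7 and CD8 PerCP-Cy5.5.
- On red, use CD4 APC. If violet has only two detectors, move CD45RA here as APC-Cy7.

For CCR7, try clone G043H7, titrate it, and stain for 15 to 20 minutes at 37°C before adding the rest for 20 minutes at 4°C. Rest thawed cells for a few hours first. Apply the viability dye in protein-free PBS, and use Brilliant Stain Buffer when combining BV dyes.

These controls are worth running:

- Include unstained cells and single stains, using beads for antibodies and a live/heat-killed cell mix for viability.
- Run FMOs for CCR7, CD25 and CD69, and skip isotypes.
- Stain unstimulated cells from the same donor, which set the activation baseline and should show clear CCR7-positive naive cells.

Take your main naive/memory measurement before activation, since stimulation shifts both markers. Remove activation beads before staining, and expect CD3 to dim. CD69 peaks around 24 hours and CD25 at 48 to 72, so falling CD69 on day two or three is normal.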